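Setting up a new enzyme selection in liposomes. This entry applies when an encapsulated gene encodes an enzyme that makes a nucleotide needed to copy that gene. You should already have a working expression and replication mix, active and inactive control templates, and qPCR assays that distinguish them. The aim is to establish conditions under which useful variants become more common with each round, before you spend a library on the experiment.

1. **Begin with 30 mol% cholesterol.** A membrane that supports replication may still let nucleotides reach inactive neighbors. Neither their charge nor loading one template per liposome guarantees that only producers benefit. Cholesterol packs the bilayer more tightly. For 10 mg of lipid, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol (35/25.2/8.4/1.4/30 mol%).

2. **Encapsulate the two controls separately.** If you premix their DNA, you cannot distinguish feeding between liposomes from two templates sharing one.

3. **Incubate each population alone and in a 1:1 mixture.** This is the essential test. Combine them only after the last thaw, because freeze-thawing can exchange contents. Keep DNase outside to destroy unencapsulated templates.

4. **Quantify each template by specific qPCR.** Amplification is A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. Enrichment is A_active/A_inactive in the mixture. Inactive DNA that amplifies more there than alone indicates cross-feeding.

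5. **Repeat in replicate with and without cholesterol.** Keep the membrane that enriches best while leaving enough active DNA to recover. Expect only partial protection. The evidence covers one enzyme and one cholesterol level, and leakage was inferred from replication, so the optimum is unknown. If cross-feeding stays high, try diluting or sequestering escaped product and test again.

6. **Confirm with premixed templates.** A library is loaded this way. If enrichment drops, suspect co-encapsulation and lower the DNA concentration.

7. **Schedule several rounds.** Each multiplies the active-to-inactive ratio by roughly the enrichment factor, so modest losses compound.

When adapting this entry to a product that is a protein or stays bound inside, you may not need cholesterol. The comparison in step 3 will tell you.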